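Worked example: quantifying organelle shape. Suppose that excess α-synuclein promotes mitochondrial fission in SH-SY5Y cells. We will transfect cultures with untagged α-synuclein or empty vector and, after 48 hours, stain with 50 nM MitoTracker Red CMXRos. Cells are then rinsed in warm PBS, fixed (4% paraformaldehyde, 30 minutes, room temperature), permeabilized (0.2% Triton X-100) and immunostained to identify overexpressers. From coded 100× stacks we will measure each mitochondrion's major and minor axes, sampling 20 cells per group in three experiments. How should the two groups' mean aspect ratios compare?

MitoTracker Red CMXRos accumulates in polarized mitochondria and binds protein thiols, so their outlines survive fixation and permeabilization. Aspect ratio is the major axis divided by the minor axis: a sphere scores 1, and a tubule scores higher. Fission shortens tubules with little change in width, so it lowers the ratio.

Could paraformaldehyde itself alter these shapes? It can cause some shrinkage or beading, but to erase the comparison it would have to break control tubules down nearly as far as the already fragmented ones. A warm rinse followed by routine 4% fixation generally preserves tubular networks well, and both groups receive identical handling. Any small change in absolute length should therefore leave the difference intact.

The α-synuclein overexpressers should have the lower mean aspect ratio, with more short, rounded mitochondria, while empty-vector cells retain longer tubules. As a rough illustration, shortening a 0.5 µm wide mitochondrion from 2 µm to 1 µm lowers its ratio from 4 to 2. Average within each cell, then compare the groups across the three experiments.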